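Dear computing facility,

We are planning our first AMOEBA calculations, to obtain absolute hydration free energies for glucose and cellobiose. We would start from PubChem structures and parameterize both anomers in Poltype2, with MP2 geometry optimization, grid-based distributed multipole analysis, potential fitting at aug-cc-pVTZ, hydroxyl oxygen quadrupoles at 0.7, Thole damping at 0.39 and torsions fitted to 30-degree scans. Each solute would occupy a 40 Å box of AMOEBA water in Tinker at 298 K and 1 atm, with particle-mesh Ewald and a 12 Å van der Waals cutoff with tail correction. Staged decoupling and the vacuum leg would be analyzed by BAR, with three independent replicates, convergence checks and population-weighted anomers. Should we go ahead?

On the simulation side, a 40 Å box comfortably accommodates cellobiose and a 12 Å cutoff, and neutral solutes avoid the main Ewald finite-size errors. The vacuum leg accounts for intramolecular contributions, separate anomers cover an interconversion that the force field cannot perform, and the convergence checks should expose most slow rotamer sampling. Thole damping of 0.39 is standard. The untested assumption is that a quadrupole correction tuned on small alcohols suits sugars. Oxygen quadrupoles help represent lone pairs, so shrinking them weakens hydrogen bonding at every hydroxyl. Any error would grow from glucose to cellobiose and recur in all three replicates.

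Principles alone do not say whether that weakening is appropriate. Testing of this force field, though limited so far, has found that 0.7 underhydrates glucose by several kcal/mol, and cellobiose by more, whereas unscaled quadrupoles agree much better with the usual reference values.

The calculations should therefore proceed with hydroxyl oxygen quadrupoles at full strength in the final parameter file. Because glucose's experimental value is itself uncertain, also check that it forms about eleven hydrogen bonds to water.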